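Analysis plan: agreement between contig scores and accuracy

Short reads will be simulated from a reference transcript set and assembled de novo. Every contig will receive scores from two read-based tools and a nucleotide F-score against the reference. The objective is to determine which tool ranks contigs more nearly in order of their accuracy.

Because accurate contigs can receive bottom scores, and the bottom group can reverse the tools' ranking, one overall comparison will not suffice. We will identify each bottom band from score-versus-accuracy plots and report Spearman correlations both for all contigs and after excluding those flagged by either tool. Cutoffs, counts and paired bootstrap intervals for the differences will accompany them. The filtered analysis selects on the tested scores and will never appear alone. If ranking and gap persist, we will call the full result robust. Otherwise, we will declare it dependent on the bottom-scored contigs.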